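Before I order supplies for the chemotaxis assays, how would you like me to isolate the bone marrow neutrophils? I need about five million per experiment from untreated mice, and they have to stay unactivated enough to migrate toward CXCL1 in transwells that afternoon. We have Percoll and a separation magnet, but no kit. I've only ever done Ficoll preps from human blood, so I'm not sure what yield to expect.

Use Percoll. Expect roughly 5 million neutrophils per mouse at 80 to 90% purity, so take two mice initially.

1. Flush femurs and tibias with calcium- and magnesium-free HBSS containing 0.5% low-endotoxin BSA, then strain at 70 µm.
2. Mix nine parts Percoll with one part 10× HBSS, then dilute that stock to 62%.
3. Layer the cells on top and spin at 1,000 g for 30 minutes at room temperature, brake off.
4. Collect the loose pellet, discarding the interface you'd keep for PBMCs.
5. Wash twice at 300 g without vortexing, check a cytospin, and resuspend in medium containing calcium and magnesium.

Order 3 µm inserts and try 10 to 100 ng/mL CXCL1 for an hour. If purity disappoints, buy a negative selection kit that fits your magnet.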